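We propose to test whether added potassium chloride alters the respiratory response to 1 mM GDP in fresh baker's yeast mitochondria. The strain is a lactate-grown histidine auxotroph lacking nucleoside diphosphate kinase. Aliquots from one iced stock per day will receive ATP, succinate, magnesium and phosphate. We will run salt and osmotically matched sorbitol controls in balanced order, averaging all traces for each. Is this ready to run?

Osmotic shrinkage is the obvious objection, and the sorbitol controls answer it. I also considered the pooling of a stock's earliest measurement with its later ones, since a response that occurs only once biases whichever group receives it, however well the order is balanced.

Wild-type yeast mitochondria can behave that way. GDP stimulates respiration about 2.3-fold initially and about 1.25-fold thereafter, so the first trace must be reported separately and a plateau confirmed. That stimulation, however, requires nucleoside diphosphate kinase to make ADP from ATP and GDP.

Your strain has no such kinase, so there is no large opening stimulation to inflate either mean. GDP may instead lower respiration by roughly 10–15%. Go ahead as written, subtracting each trace's own baseline and including the first trace in its group's average.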